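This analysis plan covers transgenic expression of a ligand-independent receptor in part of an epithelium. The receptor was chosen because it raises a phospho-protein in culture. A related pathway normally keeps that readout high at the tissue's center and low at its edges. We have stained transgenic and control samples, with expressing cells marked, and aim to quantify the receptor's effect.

Our comparisons will allow for either direction of change. The transgene could deprive the resident pathway of a common partner, a cost invisible in quiet cultures, and a tissue-wide mean could let losses cancel gains.

1. We will list shared components left at native levels.
2. Using position-matched controls, we will estimate direct output at the edges and look for lost endogenous signal centrally.
3. Any central deficit will prompt expression of the likeliest limiting partner, alone and with the transgene.

Rescue exceeding the partner-only effect will count as support for sequestration, without proving it.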